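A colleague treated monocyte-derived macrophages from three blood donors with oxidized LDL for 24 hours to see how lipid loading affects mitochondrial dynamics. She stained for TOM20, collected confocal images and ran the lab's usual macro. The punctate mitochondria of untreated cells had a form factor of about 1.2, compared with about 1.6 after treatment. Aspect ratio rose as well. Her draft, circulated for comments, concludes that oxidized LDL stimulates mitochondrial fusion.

Measure mitochondrial size by transmission electron microscopy before stating a direction of change. The draft uses a reading suited to tubular networks, whose scores fall when they break apart. These controls are puncta, close to the lower limit of 1 for perimeter²/(4π × area). From there, an ideal circle reaches about 1.5 either by stretching into a rod three times its own width or by carrying a bud one quarter its diameter. Aspect ratio increases in both cases, so it offers no confirmation, and a confocal resolution of roughly 200–250 nm can conceal the constriction.

The revision should proceed as follows.

1. Return to the original images and note whether the objects with high scores are smooth tubules, budded forms, dumbbells or clusters.
2. Prepare untreated and treated cells from several donors for electron microscopy at the same 24-hour point. Record the maximum Feret diameter, meaning the greatest edge-to-edge distance, for an initial 100–150 profiles per condition. This step deserves most of the effort, because it could reverse the conclusion.
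3. Plot the complete size distributions beside the donor means, since an individual section may cut a long mitochondrion crosswise.
4. Read size and shape together. The higher score supports elongation if profiles are longer and tubules are continuous. It supports fragmentation if profiles are smaller.
5. Test the surrounding biology. Loss of membrane potential, mitochondria enclosed in autophagic vacuoles, increased autophagic flux and reduced mitochondrial DNA copy number would make fragmentation with mitophagy more credible.

Meanwhile, the sentence should read, "Mitochondria became less circular, which could reflect elongation or budding during fission." Smaller profiles would justify "consistent with fragmentation." Budding as a cause of higher scores has been inferred from limited material, so it should not be asserted either. To demonstrate it, or to claim altered rates, she would need to image living cells.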